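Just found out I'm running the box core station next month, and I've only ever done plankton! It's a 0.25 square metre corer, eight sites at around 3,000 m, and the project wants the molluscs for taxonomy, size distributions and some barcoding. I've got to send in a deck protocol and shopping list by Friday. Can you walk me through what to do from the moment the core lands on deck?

Secure the corer and check for clear overlying water and an undisturbed surface. Siphon the water through a 300 µm sieve, photograph the surface with a label and scale, and pick visible animals.

Slice at 2, 5 and 10 cm, then sieve gently at 300 µm in seawater near 4 °C. Wash the rest, to the core's base, separately over 1 mm, since larger bivalves may burrow deeper. Record penetration and sieved depth. Cores can also miss sparse large individuals, so compare sizes with any trawl catches.

Preserve residues in at least five volumes of cold 96% ethanol, replacing it after 24 hours. Reserve a fixed quarter for 10% buffered formalin if anatomy is needed, keeping it out of barcoding.

Order duplicate sieves in both meshes, tubing, trowels, buckets, wash bottles, soft forceps, waterproof labels, gloves, goggles, cryovials, about 80 jars, 80 litres of undenatured ethanol, formalin, borax and a chiller. Keep sieves submerged while washing, because these shells are as fragile as pteropods.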